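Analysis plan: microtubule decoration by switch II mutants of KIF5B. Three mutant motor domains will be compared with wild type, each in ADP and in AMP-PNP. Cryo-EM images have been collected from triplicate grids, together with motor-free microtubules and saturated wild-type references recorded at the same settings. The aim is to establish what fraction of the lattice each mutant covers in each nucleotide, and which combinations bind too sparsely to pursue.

Decoration is conventionally scored from the 80 Å layer line, which confuses mobility with absence. In a simple model, a full coat with 15 Å of root-mean-square axial displacement resembles a rigid half coat. Our primary outcome will therefore be motor density in real space.

We will count and exclude damaged filaments, then align and sum segments regardless of apparent decoration, matching protofilament number and defocus. Sums will be averaged axially and scaled to the tubulin wall. Outer density, M, will be integrated over a band that includes blurred heads, giving coverage C = (M − M_bare)/(M_saturated − M_bare). Peak height will not be used, because motion lowers it.

The cutoff will follow the spread among saturated replicates, with uncertainty bootstrapped over micrographs. As C is not an established score, we will validate it against our controls.

Summed power spectra will be assessed separately. High C with a weak line will be classed as disordered decoration and retained. Only low-density samples may be dropped. Discordant or borderline cases will undergo co-sedimentation in matching nucleotide and buffer, with a microtubule-free control.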